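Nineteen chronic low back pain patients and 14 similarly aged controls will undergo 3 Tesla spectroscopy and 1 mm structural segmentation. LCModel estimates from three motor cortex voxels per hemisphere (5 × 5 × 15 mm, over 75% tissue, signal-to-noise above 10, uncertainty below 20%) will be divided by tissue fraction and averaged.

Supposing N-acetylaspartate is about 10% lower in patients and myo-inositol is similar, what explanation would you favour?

Let's ask what else could separate patients from controls. Their voxels might hold more cerebrospinal fluid, which contains almost none of either metabolite, but we have already divided by tissue fraction. If we reference to water, that correction is slightly incomplete because fluid contributes more water signal than tissue. Still, a five-point group difference in fluid fraction would leave roughly a few percent of error, and it would lower myo-inositol too. Dilution fits poorly.

Tissue fraction also treats grey and white matter alike, so their proportions needn't cancel. If their N-acetylaspartate concentrations differ by roughly 20%, a ten-point shift in composition moves our estimate about 2%. We would need around fifty points to explain the result, which is implausible with consistent placement and would be obvious in our segmentation.

Could patients move more because lying still hurts? Broader lines can bias fits, and our quality limits don't eliminate that. However, a selective 10% loss of the strong N-acetylaspartate singlet, sparing the harder-to-fit myo-inositol, would be surprising. Similar linewidths between groups would largely settle it.

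We would therefore favour a real reduction in N-acetylaspartate per volume of motor cortex tissue, most plausibly reflecting altered neuronal or mitochondrial metabolism, perhaps with dendritic or axonal changes. Similar myo-inositol gives us no evidence of an accompanying glial response, although it cannot exclude a modest one. Because N-acetylaspartate can fall reversibly, we should not equate this with neuronal death, and this comparison cannot tell us whether it precedes the pain or follows from pain, reduced activity or medication.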